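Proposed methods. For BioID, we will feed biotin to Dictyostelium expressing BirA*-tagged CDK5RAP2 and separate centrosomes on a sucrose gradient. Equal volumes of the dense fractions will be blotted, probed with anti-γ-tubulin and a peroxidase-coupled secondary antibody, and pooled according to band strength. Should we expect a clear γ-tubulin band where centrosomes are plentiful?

Colleague's comment. Discarding samples for want of a signal is risky when that signal requires a further response that true positives may lack. Screens that judge Theileria drugs by host cell growth, for instance, miss compounds that deplete the parasite without slowing its host.

In BioID, the further response is taking up biotin, which can matter more than closeness. Dictyostelium γ-tubulin stays faint with streptavidin even as a bait that strongly labels nearby scaffolds, probably because it is a poor substrate. That is why a missing partner is normally retested as bait.

Your band, however, comes from an antibody to the protein itself, so no biotin needs to be attached for it to appear. Expect a clear band in the centrosome-rich fractions. Load equal volumes, find the γ-tubulin peak and pool those fractions as proposed.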